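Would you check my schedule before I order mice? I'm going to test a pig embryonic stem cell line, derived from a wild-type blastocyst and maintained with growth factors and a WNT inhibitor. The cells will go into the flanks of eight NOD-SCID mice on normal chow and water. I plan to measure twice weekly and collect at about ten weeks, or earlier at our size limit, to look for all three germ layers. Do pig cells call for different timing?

Your timing is reasonable. The pig grafts that may need a different calendar come from iPSCs that rely on doxycycline to keep their reprogramming factors on. Their tumors can get smaller within days of the drug being stopped, at least on the anecdotal showing of a lone line. With those cells, you would establish tumors on doxycycline, measure daily after stopping, and collect within about a week if they shrank.

Your cells come from a wild-type embryo. They have no reprogramming transgenes, and neither they nor the mice receive an inducer, so there is no withdrawal to plan around. Collecting early would only give the tissues less time to become recognizable.

Inject healthy, undifferentiated cells at your usual dose, and record tumor dimensions and animal condition at each check. At collection, section several regions of each mass and look for structures such as neural rosettes, cartilage and gut-like epithelium. Back these up with lineage stains and a pig-specific marker.

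Go ahead with twice-weekly measurements and the ten-week harvest, subject to your humane endpoints.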